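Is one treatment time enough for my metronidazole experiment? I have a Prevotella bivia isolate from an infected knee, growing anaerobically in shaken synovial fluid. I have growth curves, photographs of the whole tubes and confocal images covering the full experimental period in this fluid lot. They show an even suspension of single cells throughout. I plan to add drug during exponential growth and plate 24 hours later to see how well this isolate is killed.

Yes, your plan answers that question.

Separate dosing times become necessary when an organism builds aggregates that enlarge during incubation. S. aureus does so in shaken synovial fluid, typically reaching 5–30 µm after some 6 hours and forming visible clumps after some 9. Since either form can occur in a joint and drugs may act differently on them, you would dose each separately.

Your isolate stays as single cells for the entire period, and the tube photographs cover large clumps that a small microscopy sample could miss. You therefore have no aggregate sizes to choose between.

Pick a reproducible point in exponential growth, take a viable count, and add your metronidazole series, keeping an untreated control. After 24 hours, wash or dilute away the drug and plate anaerobically. Subtract the final log10 count from the log10 count at dosing. A drop of three logs is 99.9% killing. Repeat with independent cultures.

Findings on aggregation are mixed across labs, and there is little evidence for Prevotella, so look again if you change isolate, vessel or fluid lot.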